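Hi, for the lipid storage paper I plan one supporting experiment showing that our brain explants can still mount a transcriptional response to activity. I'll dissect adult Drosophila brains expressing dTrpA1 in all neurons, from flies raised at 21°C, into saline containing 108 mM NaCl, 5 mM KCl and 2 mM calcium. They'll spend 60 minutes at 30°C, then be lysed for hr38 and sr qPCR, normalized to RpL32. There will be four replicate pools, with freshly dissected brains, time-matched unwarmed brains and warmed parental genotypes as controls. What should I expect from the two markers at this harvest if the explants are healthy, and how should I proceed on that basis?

Your rearing temperature keeps dTrpA1 largely closed, and 30°C is comfortably above its activation threshold in the mid-twenties. With 108 mM NaCl and 2 mM calcium outside, opening it should depolarize neurons and admit calcium, while 5 mM potassium is an ordinary resting level. Both hr38 and sr are activity-regulated genes, and an hour suits the accumulation of such early transcripts. My recollection is that hr38 usually responds more strongly, though I wouldn't make that order or a particular fold change a criterion for health.

Warming also does things besides opening your transgenic channel. It speeds metabolism, engages native thermosensitive neurons and can cause mild heat stress, any of which might move these markers. Your warmed parental brains experience all of that, so induction above their level is attributable to dTrpA1. Dissection and incubation can likewise raise early transcripts through injury, but comparing fresh with time-matched unwarmed brains will show how much the baseline has shifted.

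An hour of pan-neuronal drive could cause some desensitization or depolarization block. However, the channel itself conducts calcium, and transcription triggered early does not require spiking to persist until lysis. I am assuming the salts you list belong to a usual buffered, sugar-containing fly saline, in which brains remain functional for longer than this. RpL32 is abundant and stable enough that an hour's treatment is unlikely to mimic a substantial induction, and four pools are reasonable for a supporting experiment seeking a large effect.

If the explants are healthy, you should therefore see both hr38 and sr rise in warmed dTrpA1 brains relative to unwarmed and warmed parental brains, possibly with smaller increases in those controls over fresh tissue. The plausible sources of a misleading result are already covered, so go ahead with the 60-minute harvest as planned.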